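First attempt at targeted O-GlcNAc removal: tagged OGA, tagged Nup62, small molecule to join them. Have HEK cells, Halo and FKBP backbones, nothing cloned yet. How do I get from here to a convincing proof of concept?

I'd clone FKBP12(F36V)-OGA and Halo-Nup62 with different epitope tags, and join them with a chloroalkane-FKBP ligand such as PhosTAC7. Check that your FKBP backbone carries F36V, which that ligand needs. Use the long OGA isoform, make catalytically impaired D174N alongside it, and try Halo at both ends of Nup62.

First confirm that the fusion is glycosylated and reaches the nuclear rim. Then titrate OGA, starting with 25 to 250 ng plasmid against 500 ng Nup62 per well of a six-well plate. Choose a level that preserves baseline glycosylation, because excess OGA will strip Nup62 without recruitment.

A day after transfection, try 0.01 to 10 µM compound for 4 and 24 hours, watching for a hook effect. Lyse with protease inhibitors and 10 µM Thiamet-G, denature, dilute and immunoprecipitate through the epitope tag. Blot with RL2 and normalise to total tagged Nup62. Check input Halo-Nup62 against a loading control too, since chloroalkane bridges can deplete some Halo fusions, which also lowers RL2 signal.

A convincing result is a dose-dependent fall in the RL2-to-total ratio in three independent experiments that disappears with D174N, unlinked ligands or excess free FKBP ligand, while global O-GlcNAc barely changes. Add a native co-IP to show recruitment.

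If nothing happens, check Halo occupancy with a fluorescent ligand chase, then vary linker length and tag orientation. A direct OGA-Nup62 fusion is a useful test of whether proximity can work at all. If Nup62 fades while the ratio holds, try bromoTAG in place of Halo, with the non-covalent bridge BDPIC, before giving up on OGA.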